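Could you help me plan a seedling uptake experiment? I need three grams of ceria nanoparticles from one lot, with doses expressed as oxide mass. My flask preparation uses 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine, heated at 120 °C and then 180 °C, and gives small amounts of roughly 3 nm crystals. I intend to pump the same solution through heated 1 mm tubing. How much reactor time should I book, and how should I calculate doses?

Both answers depend on keeping the tube open, and your solution will plug it if fed by itself. Introduce water at 1.5 mL/min through a cold tee, against 2 mL/min of precursor, and allow it to boil in the coils. The steam seems to carry the reacting droplets forward. Resist adding back pressure, which could cancel that effect.

Use three 3 m fluoropolymer sections, for 120 °C, 180 °C and cooling, ending in a secured, vented flask behind a hood shield. Rinse the lower-phase solids with ethanol and cyclohexane.

At roughly one gram of powder per hour, about four-fifths of it oxide, you need around four hours of collection. Book extra time, because little is known about fouling on runs that long. Keep timed fractions separate and pool only those agreeing in output and crystal size.

For dosing, divide the desired oxide mass by the oxide fraction found by thermogravimetry. Expect uniform crystals nearer 6 nm than 3 nm. Size can affect uptake, so confirm it by microscopy before treating any plants.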